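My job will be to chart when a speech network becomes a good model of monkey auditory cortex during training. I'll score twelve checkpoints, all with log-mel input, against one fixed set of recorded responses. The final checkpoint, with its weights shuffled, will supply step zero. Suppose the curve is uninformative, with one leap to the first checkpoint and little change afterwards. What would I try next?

Electrode drift is what people usually blame for an odd time course, but every point here uses the same recordings.

One point does differ from the rest, though: the origin is reconstructed from the endpoint. Randomizing an outcome doesn't rewind the process that made it, and if the reconstruction performs worse than the true start, a jump appears even where nothing improved.

My step zero would have late-training weights, typically bigger than initial ones. Shuffled, they probably saturate units, and can wipe out sound information that the real starting network passed along. I could end up announcing rapid early learning, or retraining with denser checkpoints to resolve a leap of my own making.

So I'd replace the origin first, and may as well do so now. I'll instantiate the architecture at its default initialization for several seeds, with the same log-mel front end and no learned weights or normalization statistics. Across the plot I'll draw the score of a linear model on that input, with the same lags. Early layers at step zero should sit near this line, and if they're far below, I'll check for saturated or silent units. Then I'll measure every checkpoint's gain from the re-initialized mean.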